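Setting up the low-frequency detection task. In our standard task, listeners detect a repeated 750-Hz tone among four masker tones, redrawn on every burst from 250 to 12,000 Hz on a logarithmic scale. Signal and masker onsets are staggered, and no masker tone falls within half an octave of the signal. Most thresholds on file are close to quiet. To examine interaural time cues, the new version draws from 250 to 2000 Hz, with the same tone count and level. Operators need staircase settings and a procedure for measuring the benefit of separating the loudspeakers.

Prepare for co-located thresholds about 20 dB higher than those on file. The density calculation, 10 log10(old width / new width), uses octaves outside the protected band and gives only 10 log10(4.6/2), or 3.6 dB. It misses the loss of easy segregation. When all the random tones lie near the signal, listeners struggle to pick it out, even with the protected band intact.

1. Measure each listener's quiet threshold and subtract it from their masked thresholds. People near quiet have the most room to worsen, while heavily masked people may barely move, so expect the group to bunch together.
2. Measure an energetic reference, keeping tone count, level and timing but placing the tones within a third of an octave of 750 Hz. Use it as the first estimate of the new co-located threshold, because narrow-range masking can reach this on-frequency level.
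3. Start staircases comfortably above that estimate and leave headroom within safe output limits. Until you have pilot data, raise the old settings by 20 dB. Otherwise, tracks may begin below threshold or hit the ceiling.
4. Interleave both ranges in the same listeners, so that practice and individual differences do not pass for a range effect. Add a condition matching tones per octave to separate bandwidth from density. Two tones in the narrow range come close.
5. Calculate spatial release as co-located minus separated threshold within each range, because the baselines will differ greatly.
6. Inspect individuals before interpreting small release. Someone already near quiet has almost no masking to remove. The low range may reveal far more release, although heavy masking does not guarantee it.

The 20-dB allowance rests on limited evidence, so replace it with your pilot values. Expect a smaller rise in versions that already mask strongly, such as those holding frequencies fixed across bursts.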